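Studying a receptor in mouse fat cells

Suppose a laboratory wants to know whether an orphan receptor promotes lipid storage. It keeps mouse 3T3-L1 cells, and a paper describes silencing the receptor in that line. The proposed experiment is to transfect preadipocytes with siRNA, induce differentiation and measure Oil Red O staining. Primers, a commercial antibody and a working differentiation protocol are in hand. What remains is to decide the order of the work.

Begin by finding out how much receptor transcript the cells contain. A published knockdown does not settle this, because relative qPCR sets even the faintest control to one and an antibody may bind another protein. An siRNA with almost no target will probably do nothing or act through other genes.

1. Gather untreated or vehicle controls from several 3T3-L1 RNA-seq studies on unrelated subjects. Their tables were not selected for a finding about this receptor. Record differentiation stage, any treatment of the controls and any doubt about cell identity.
2. For each sample, calculate parts per million as 1,000,000 × receptor value / protein-coding total. Compare it with Tbp, a modestly expressed housekeeping gene. Counts, FPKM and TPM treat gene length differently, so compare orders of magnitude. Trust a zero only where modestly expressed genes are well detected.
3. If values are consistently below about one part per million, regard the receptor as probably unexpressed and revise the plan now. That agreement outweighs one functional paper.
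4. Test your stock beside other candidate lines by intron-spanning qPCR, including positive, no-reverse-transcriptase and no-template controls. Read the raw Ct values and calculate 2^−(Ct receptor − Ct Tbp). A Ct in the mid-thirties, or a lag of five or more cycles, is an approximate warning. Check protein with an antibody validated on positive and negative lysates.
5. Transfect only where expression is clear. Otherwise, move to an expressing line or compare overexpression with an empty vector. Overexpression shows whether the receptor can drive lipid storage, leaving open whether it is normally needed.
6. Confirm any phenotype through protein loss, agreement between independent siRNAs and rescue with an siRNA-resistant construct.

Low public values do not disprove the paper. Stocks vary, some rare transcripts function, and differentiation may switch the gene on. Convincing expression in your cells under assay conditions takes precedence.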